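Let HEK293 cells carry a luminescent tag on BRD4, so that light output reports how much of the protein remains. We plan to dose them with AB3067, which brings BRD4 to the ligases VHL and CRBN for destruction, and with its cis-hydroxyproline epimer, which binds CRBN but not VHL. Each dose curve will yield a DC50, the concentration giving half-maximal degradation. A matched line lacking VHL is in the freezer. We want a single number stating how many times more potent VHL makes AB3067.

A DC50 belongs to one molecule in one kind of cell. Write P and E for the DC50 values of parent and epimer, with w for wild type and k for VHL knockout.

The number we want changes only the ligase:

S = Pk / Pw.

The customary number changes the molecule:

R = Ew / Pw.

Because the epimer cannot use VHL, Ew should approximately equal Ek. Substituting gives

R ≈ (Pk / Pw) × (Ek / Pk) = S × M.

Here M = Ek / Pk compares the compounds when both have only CRBN available. Thus R estimates S only if M is near one.

For AB3067 in HEK293 cells, S is in the tens, yet R is below one. The epimer's advantage without VHL more than cancels VHL's contribution. Greater accumulation inside cells is the likely explanation, though the algebra doesn't depend on it.

So titrate both compounds in both lines, threefold from 5 pM to 3 µM, over 24 hours. Confirm the parent's shift by restoring VHL if you can. Reserve R for pairs whose knockout curves overlay, and for AB3067 report S.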